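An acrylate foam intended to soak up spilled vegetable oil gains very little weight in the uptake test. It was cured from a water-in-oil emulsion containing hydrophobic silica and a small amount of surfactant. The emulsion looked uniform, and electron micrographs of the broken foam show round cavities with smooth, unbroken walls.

The pores are sealed, so check when the surfactant went in. A small dose added last may not open them, while premixing it with particles can prevent stable emulsification. Disperse the silica in monomer and shake in two-thirds of the water. Add the surfactant, diluted with an equal mass of monomer, then shake in the remainder and cure. Avoid emulsifying in a centrifugal mixer, which may fail with particles. Success varies among laboratories, so try all three timings at one dose and look for windows between pores.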